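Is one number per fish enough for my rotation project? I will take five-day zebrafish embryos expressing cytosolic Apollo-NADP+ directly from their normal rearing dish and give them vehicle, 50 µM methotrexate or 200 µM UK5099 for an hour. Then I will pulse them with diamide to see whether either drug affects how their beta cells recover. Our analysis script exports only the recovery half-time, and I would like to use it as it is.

Yes, use the script. The case where half-time misleads is in embryos that have had eight hours of electrical stress from glibenclamide. There, methotrexate added for the last hour lowers the recovery plateau with no detectable change in half-time, and adding it for the whole period removes the drop. Those experiments need late dosing and a plateau measurement.

Yours come straight from the rearing dish, so they are unstressed. An hour of either drug does not detectably shift the plateau in such embryos, which makes half-time an adequate summary.

Use 10 to 15 fish per group, staggered so that each gets one hour of treatment. Record five minutes of baseline, five in 10 mM diamide and ten of washout. Take the time from the start of washout to half of each fish's own recovery, and check that the diamide drop is similarly deep and fast across groups. Expect methotrexate to look like vehicle.

Go ahead and compare the half-times, stating that your conclusions apply to unstressed beta cells.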